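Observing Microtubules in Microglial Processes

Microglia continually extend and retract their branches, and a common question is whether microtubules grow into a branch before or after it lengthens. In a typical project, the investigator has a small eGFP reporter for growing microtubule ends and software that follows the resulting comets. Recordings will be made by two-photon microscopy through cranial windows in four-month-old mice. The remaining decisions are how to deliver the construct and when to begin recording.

Use a capsid developed for microglia in vivo, with a cassette designed to restrict expression to them, and allow the customary interval, often several weeks. Begin with a few animals. Confirm the identity of labeled cells by Iba1 and P2RY12 staining, compare their morphology with that in uninjected tissue, and establish that comets can be resolved before expanding the cohort.

Such precautions can be excessive when neonatal mouse microglia are harvested by shake-off and grown in serum. There, standard single-stranded AAV-DJ with a CBh promoter, at 5 × 10^4 genomes per cell, can provide faint, uniform labeling in two days without a measurable rise in inflammatory markers. Even that outcome is inconsistent across laboratories and should be verified with a small dose series.

The cells in this project, however, reside in an adult brain. Permissiveness in a dish does not predict permissiveness in tissue, where a general-purpose capsid and ubiquitous promoter would mainly label neurons and astrocytes. The specialized vector and longer wait are therefore justified.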